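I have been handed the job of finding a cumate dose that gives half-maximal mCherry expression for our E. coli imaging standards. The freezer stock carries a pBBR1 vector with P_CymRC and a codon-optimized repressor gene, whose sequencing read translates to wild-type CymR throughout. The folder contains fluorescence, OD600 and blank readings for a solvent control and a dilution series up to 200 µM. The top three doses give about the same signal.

Most people would normalize the readings and interpolate the midpoint, and that is right here. I would consider rebuilding if the repressor carried S110G and A171V, which increase basal expression and shorten the graded range on pBBR1. Mine translates as wild type, so Ser110 and Ala171 are already present.

I will divide blank-subtracted fluorescence by blank-subtracted OD600, fit the dose response, and read off the concentration halfway between baseline and plateau. Then I will confirm that dose in a fresh culture and pass it to the microscopists.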